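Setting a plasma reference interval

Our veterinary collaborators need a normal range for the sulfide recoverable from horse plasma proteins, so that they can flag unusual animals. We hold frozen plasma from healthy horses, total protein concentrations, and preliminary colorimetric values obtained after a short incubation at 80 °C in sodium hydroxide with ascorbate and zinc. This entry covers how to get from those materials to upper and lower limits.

1. Remeasure the plasma without ascorbate. Alkali alone liberates the sulfide, and ascorbate cuts the yield so severely in hot hydroxide that the preliminary values would set the limits too low.
2. Dilute to 0.5 mg protein per 50 µL and add 100 µL of 0.4 M trisodium phosphate. Hydroxide is more variable and would widen the interval.
3. Mix in 50 µL of 0.5 M SDS to keep protein dissolved, and 15 µL of 10% zinc acetate to capture sulfide as it forms. Adding zinc after heating forfeits most of it.
4. Shake closed tubes at 95 °C for 45 minutes, since brief heating can leave release incomplete.
5. Pellet at 8,000 g for 2.5 minutes and rinse three times with phosphate-buffered saline to remove soluble material. Quantify as methylene blue against matching sulfide standards.
6. Include albumin spikes, because plasma can modestly reduce recovery.
7. Divide nanomoles by milligrams of protein and, given enough horses, take the central 95% of values. Label the interval "alkali-labile sulfur, µmol/g", since the signal includes sulfur from disulfides.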